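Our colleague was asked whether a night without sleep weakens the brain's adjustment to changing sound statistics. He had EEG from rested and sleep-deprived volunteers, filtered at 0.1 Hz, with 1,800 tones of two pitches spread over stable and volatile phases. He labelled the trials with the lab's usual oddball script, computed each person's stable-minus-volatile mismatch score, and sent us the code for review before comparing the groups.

The script conventionally requires five identical preceding tones, leaving only 50–60 trials per tone type and phase. In lightly filtered data, that reveals the overall mismatch but can bury its smaller phase difference, and any sleep effect with it. He should require two predecessors throughout, taking pitch changes as deviants and the third tone of each run as the standard. Roughly doubling the trials cuts each score's measurement error by about 30%. Support for two is narrow, so he should declare it primary now and also report estimates and intervals under five.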